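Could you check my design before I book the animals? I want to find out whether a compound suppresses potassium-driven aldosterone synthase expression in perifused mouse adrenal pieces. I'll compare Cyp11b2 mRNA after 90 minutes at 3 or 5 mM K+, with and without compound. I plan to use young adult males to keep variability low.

Book females. Their fragments roughly double Cyp11b2 mRNA under those conditions, whereas male fragments show no detectable rise, leaving your compound nothing to suppress.

First run the assay without inhibitor. From each mouse, hold one adrenal at 3 mM K+ and expose the other to 5 mM for 90 minutes. Calculate 2^(−ΔΔCt) against that mouse's own control gland, expecting a shift of about one qPCR cycle. If induction is absent, troubleshoot the preparation. If it is present, go on to test the compound in females.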